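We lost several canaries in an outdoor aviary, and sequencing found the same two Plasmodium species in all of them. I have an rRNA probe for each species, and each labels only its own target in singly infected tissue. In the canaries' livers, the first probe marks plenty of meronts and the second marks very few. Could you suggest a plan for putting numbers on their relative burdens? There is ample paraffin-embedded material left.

Give every liver a genus-wide probe on a section flanked by the two species stains. Your second probe may be missing meronts despite its controls, and dividing by the summed counts would conceal that. Count equal, matching areas, using duplicate genus sections to judge ordinary variation. Use simple proportions only where the species sum agrees with the genus count, and list any deficit as unassigned. Suppose the genus count were 200 and the species counts 70 and 10. Then 60% would be unassigned, and the first species could hold anywhere from 35% to 95%, leaving predominance unsettled.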